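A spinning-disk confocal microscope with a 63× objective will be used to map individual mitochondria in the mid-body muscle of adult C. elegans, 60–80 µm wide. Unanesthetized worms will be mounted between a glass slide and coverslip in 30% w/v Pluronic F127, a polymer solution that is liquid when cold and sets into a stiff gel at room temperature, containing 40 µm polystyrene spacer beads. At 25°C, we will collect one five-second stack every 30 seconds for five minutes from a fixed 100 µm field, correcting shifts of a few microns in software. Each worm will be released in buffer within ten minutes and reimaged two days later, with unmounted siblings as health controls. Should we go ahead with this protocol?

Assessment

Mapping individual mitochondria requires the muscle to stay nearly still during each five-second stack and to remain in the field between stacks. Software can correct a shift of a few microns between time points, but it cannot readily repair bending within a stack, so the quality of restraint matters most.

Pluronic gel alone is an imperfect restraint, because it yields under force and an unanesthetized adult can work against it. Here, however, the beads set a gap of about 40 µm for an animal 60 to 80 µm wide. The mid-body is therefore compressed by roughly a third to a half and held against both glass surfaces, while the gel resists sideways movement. Contact does not establish restraint, however. Is friction on wet glass enough to stop an unanesthetized adult, particularly a thin one compressed by only a third? Even creeping at 1 µm per second would distort each stack and carry the chosen muscle out of the field within two minutes.

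The dimensions cannot settle this, and the rest comes from a small set of measurements on such mounts. At a 40 µm gap, adults tend to move tens of microns in five seconds. Holding them to a micron or two generally takes flattening to half their diameter or slightly less. They tolerate that well for ten minutes, whereas flattening to about a quarter can burst them.

The protocol should be changed to use 30 µm beads, with the coverslip pressed evenly onto a single layer of them. The ten-minute limit and sibling controls can stay as planned. Because laboratories report somewhat different movement, first track a mid-body landmark in several worms at five-second intervals. The tighter mount will probably leave shifts small enough for software correction.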